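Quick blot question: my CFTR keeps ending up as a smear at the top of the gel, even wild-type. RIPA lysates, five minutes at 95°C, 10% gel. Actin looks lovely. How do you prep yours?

The 95°C step is almost certainly the problem, because CFTR aggregates when boiled while actin doesn't mind. I'd prep it this way:

- Lyse on ice for 30 minutes in RIPA with protease inhibitors, then spin at 14,000 g for 10 minutes at 4°C.
- Warm the supernatant in Laemmli buffer with 50 to 100 mM DTT at 37°C for 15 minutes.
- Run 30 to 50 µg on a 6% or 3 to 8% Tris-acetate gel.
- Wet transfer overnight in the cold at 30 V, with no more than 10% methanol.

Start from unboiled lysate, since the aggregates rarely redissolve. Expect a broad band C around 170 to 180 kDa and a sharper band B near 150 kDa.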